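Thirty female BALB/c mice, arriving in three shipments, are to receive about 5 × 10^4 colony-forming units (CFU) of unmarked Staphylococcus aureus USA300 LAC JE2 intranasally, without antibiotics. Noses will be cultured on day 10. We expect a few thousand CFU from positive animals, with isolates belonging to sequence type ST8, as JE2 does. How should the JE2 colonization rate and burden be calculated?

The detail that matters is the reliance on ST8. With these mice, this strain and this dose, cultures are known to yield a different ST8 strain and no detectable JE2. The likely explanation is that the animals arrive with a resident that keeps JE2 out. The calculation follows from asking what each observation can distinguish.

1. An ST8 result describes seven conserved genes. JE2 and another ST8 strain both produce it, so it cannot choose between them. Sequence the spa repeat region instead, comparing colonies with verified JE2 stock and a retained sample of each dose.

2. A spa match implies JE2 only on the assumption that no other source supplies that type. Test this by typing nasal and fecal isolates from all three shipments before dosing. Try excluding or separating carrier cages. Keep sham-dosed mice from each shipment in their own cages to reveal carriage that screening missed. If another strain shares the type, or a baseline is missing, use whole-genome comparison or a unique marker.

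3. Each nose may hold a mixture. Assuming independent, random picks that represent it fairly, n colonies all miss a strain of frequency f with probability (1 − f)^n. With 14 colonies and a 20% share, this is 0.8^14, or about 4%. Type 14 per mouse, accepting that rarer JE2 can be overlooked.

4. The matching fraction estimates JE2's share of the plate, so its burden is total CFU multiplied by that fraction. A hypothetical count of 4,000 CFU with seven matches gives 2,000 CFU of JE2. The same count with no matches means that JE2 was not detected.

5. Nonmatching colonies add nothing to the JE2 result. A type seen on arrival points to prior carriage, whereas a new one may reflect missed carriage or contamination.

Calculate the rate for each shipment as mice with confirmed JE2 divided by mice dosed, accepting a match only when baseline cultures and sham controls lack it.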